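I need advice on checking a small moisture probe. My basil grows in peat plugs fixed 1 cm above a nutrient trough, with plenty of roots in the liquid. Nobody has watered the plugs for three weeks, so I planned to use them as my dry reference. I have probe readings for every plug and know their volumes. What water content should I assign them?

Measure them before assigning anything. Even three roots stuck together can wick solution across that gap, taking previously dry peat above 70% water by volume. That figure is unconfirmed for basil, so let oven drying decide.

Inspect the roots in place and group the plugs by whether roots miss the solution, enter separately, or form a continuous wet bundle. Take fresh probe readings from several per group, then weigh, dry and reweigh their peat. Use 100 × grams lost / plug volume in cubic centimetres as each plug's reference percentage.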